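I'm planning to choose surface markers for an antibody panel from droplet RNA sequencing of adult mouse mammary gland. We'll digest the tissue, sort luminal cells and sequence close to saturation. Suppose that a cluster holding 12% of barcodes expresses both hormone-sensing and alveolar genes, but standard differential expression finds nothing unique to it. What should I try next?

Most people would blame shallow sequencing, but near saturation more reads will add little.

Consider instead that your object would have everything two neighbors have and nothing else. Measurements that can't see inside a joined group treat it as an individual. Biofilm researchers meet this when a clump of bacteria survives homogenization and grows into one colony, so breaking clumps probably raises counts without adding cells. Your equivalent is two luminal cells surviving digestion together under one barcode. You could spend months screening antibodies for a cell that isn't there.

Test for doublets next, even though 12% exceeds the platform's quoted rate. That rate ignores attached neighbors, the probable reason why estimates reach around 30% in some sorted epithelia. For each sample, average normalized expression within each parent, then average the two profiles. Look for a correlation of at least 0.99 with your cluster, higher than either parent gives. Check for higher UMI and gene counts, and for concentrated DoubletFinder calls at a 20% expected rate. If everything agrees, drop the cluster from your panel design as putative doublets.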